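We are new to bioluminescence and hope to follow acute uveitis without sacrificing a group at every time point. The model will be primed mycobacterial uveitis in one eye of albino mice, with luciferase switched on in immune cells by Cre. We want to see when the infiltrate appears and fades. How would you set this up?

The customary approach matches the driver to the dominant cell, which here means S100A8-Cre for neutrophils, but that line does not reliably make the acutely inflamed eye brighter in a living mouse. You could use up a cohort and miss the response.

Build the experiment on LysM-Cre with ROSA26 luciferase. Expect a modest difference between eyes that is highest around the second day.

Keep one eye uninjected in every animal. Because the sides can differ without disease, also prime a sham group and give it 1 µl of PBS intravitreally. Schedule imaging before induction, on days 2 and 7, and weekly afterward. Ten minutes after giving luciferin, begin three or four three-minute exposures. Scale each eye's flux to head fur flux and subtract the uninjected side from the injected side.

The resulting curve is relative and reflects myeloid cells as a group. It flattens by about week five even though low-grade disease remains. Use LysM-Cre for the acute course, Ly6G flow cytometry for the neutrophil share, and optical coherence tomography for lingering uveitis.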